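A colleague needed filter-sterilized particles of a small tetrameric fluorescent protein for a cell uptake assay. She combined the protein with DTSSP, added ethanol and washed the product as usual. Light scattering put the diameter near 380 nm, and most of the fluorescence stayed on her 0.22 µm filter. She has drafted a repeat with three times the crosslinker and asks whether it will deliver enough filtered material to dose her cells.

Adding extra crosslinker to catch particles while they are small is a common move, but DTSSP present during desolvation can enlarge them. Her repeat could lose even more on the filter.

She should leave it out of the ethanol step, spin down the particles, redisperse them in amine-free buffer and crosslink there. Support for this comes from only one protein, so she should check size and recovery in a pilot batch. Even 200 nm particles may filter poorly, so cell doses must be based on protein measured after filtration.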